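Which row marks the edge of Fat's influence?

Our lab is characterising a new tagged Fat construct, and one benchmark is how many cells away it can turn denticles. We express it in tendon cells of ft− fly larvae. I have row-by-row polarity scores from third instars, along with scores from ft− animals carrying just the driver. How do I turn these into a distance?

Most people take the farthest row that differs from the plain mutant, but distant rows can change even when signalling is impossible, which inflates the answer.

Put your construct and driver into ds− larvae, which lack Fat's partner Dachsous. Raise driver-only ds− larvae too, since the mutants have different underlying patterns. Per row, compute (ft− expressing − ft− baseline) − (ds− expressing − ds− baseline), with a confidence interval across animals. Your distance is the farthest row shifting beyond the control, in the direction the source imposes, with intervening cells responding. This presumes similar nonspecific effects in both mutants.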